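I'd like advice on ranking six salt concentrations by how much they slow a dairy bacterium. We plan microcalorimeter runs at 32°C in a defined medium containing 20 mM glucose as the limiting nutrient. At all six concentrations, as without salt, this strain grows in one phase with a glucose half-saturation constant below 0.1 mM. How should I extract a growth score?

Any single score raises the question of what it blends. When people search for rewards after a hidden demonstration, for instance, a minority who copy everything can make the whole group look forgetful. An initial growth rate likewise misleads if a later phase responds differently, or if altered nutrient saturation offsets an altered maximal rate.

Your conditions exclude both. There is no later phase, and glucose starts at over 200 times the half-saturation constant at every dose. Under ordinary saturation kinetics, the initial rate is then within about 0.5% of the maximum, leaving affinity no room to disguise anything.

Take the usual early exponential rate. Plot the logarithm of heat flow against time, fit the straight stretch, divide each slope by the control's, and rank the concentrations by that ratio.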